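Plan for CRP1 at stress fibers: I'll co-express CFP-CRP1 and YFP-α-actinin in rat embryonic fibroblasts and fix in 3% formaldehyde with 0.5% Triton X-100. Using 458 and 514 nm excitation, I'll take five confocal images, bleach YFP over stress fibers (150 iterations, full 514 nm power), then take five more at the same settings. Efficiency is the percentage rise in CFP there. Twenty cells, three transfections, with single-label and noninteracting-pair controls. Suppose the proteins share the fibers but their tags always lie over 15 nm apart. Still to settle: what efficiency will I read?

Let's put the distance in first. CFP and YFP have a Förster radius of about 5 nm, and efficiency is 1/(1 + (r/R0)^6). At 15 nm we get roughly 0.1%, and less beyond that. Sharing a fiber doesn't help, so there is essentially no quenching for the bleach to relieve.

Could CFP appear to rise anyway? Intense bleaching can convert a little YFP into a species that emits in the cyan channel. To fake a 10% rise, that product would have to supply a tenth of the starting CFP signal. It is weak, and better excited near 405 nm than at our 458 nm, so with comparable expression we would expect a few percent at most. It matters mainly in cells with bright YFP and dim CFP, and bleaching our YFP-only cells identically will measure it.

We could also be pushed the other way, because repeated imaging bleaches some CFP, and any YFP leaking into the cyan channel disappears after the bleach. CFP absorbs very little at 514 nm, so with a sensible emission window these losses should also be small. The CFP-only cells and the trend across each set of five frames will show the donor loss.

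So we should read an efficiency of about zero, roughly within a few percent either way and indistinguishable from the noninteracting pair at similar expression. The plan can stand. That result would mean the tags are too far apart for transfer, though it wouldn't exclude binding between the proteins, given how long α-actinin is.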